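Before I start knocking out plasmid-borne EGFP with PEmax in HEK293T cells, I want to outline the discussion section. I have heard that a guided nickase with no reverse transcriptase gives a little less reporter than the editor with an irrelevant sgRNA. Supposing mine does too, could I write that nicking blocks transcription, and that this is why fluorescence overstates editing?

That sentence claims two things I wouldn't know. The modest protein drop does occur in this system, but reporter mRNA stays similar, which gives me no support for a transcription block. Targeting might act through some unknown mechanism. Yet my comparison would change both the protein and the guide format, so simply swapping plasmids might be responsible.

I can separate those. I need editor and nickase, each with my pegRNA and a non-targeting pegRNA in the same GFP-free backbone, at equal DNA amounts. If the targeted nickase falls below the non-targeted nickase, I can write "targeting-dependent, mechanism unknown." If both sit equally below the non-targeted editor, I'll attribute it to the swap. If neither falls, I'll report no detectable background.

What about fluorescence loss outrunning the reads? Background is one candidate. Another is that sequencing includes plasmids never expressed or edited, understating editing among active copies. I'll offer both as possibilities, describe the cause only as far as my four groups allow, and quote efficiency from amplicon sequencing.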